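Glance at Petri dishes of the shrub Cordia boissieri, and you'd decide that its seeds need only the hormone gibberellin. You'd be wrong. In watered soil that treatment fails, while a combination with acid and rooting hormone, a loser in dishes, succeeds. Possibly watering removes the gibberellin before it penetrates an intact stone.

Every treatment got the same dish, but the dish was closer to what one of them needed. Holding a condition constant doesn't make it neutral.

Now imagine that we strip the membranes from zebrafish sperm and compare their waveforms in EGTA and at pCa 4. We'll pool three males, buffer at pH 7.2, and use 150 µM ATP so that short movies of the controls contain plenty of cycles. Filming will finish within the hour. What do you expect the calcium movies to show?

Ask yourselves whom those conditions were chosen for. They were chosen for the controls, and the other group has to live with them. Our two solutions correspond to the seed treatments, and the ATP concentration to the dish. The calcium movies will probably show still flagella, and with the controls moving, you'd be tempted to write that calcium prevents beating. Yet these sperm can beat in that much calcium.

Seeds can't tell you which way to adjust ATP. You have to know this about zebrafish: turning it up makes the beat faster but leaves fewer cells beating, especially at pCa 4, where 150–200 µM can silence the lot. We don't know why. So begin at 50 µM, and try 100, 150 and 200 in both solutions, always with 50 µM ADP to keep frequencies consistent. Choose by the fraction beating steadily in calcium, accept the slower beat, and give the controls that same concentration.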